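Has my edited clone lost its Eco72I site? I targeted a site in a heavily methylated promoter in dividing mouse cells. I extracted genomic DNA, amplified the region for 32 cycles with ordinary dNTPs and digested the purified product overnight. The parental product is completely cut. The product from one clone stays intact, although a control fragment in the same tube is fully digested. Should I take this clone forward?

The usual approach is to read cutting as a report of sequence, which can fail when the DNA carries methyl groups. Eco72I barely cuts fully methylated sites, and a methyl group on either strand alone can leave roughly half uncut overnight.

You digested a PCR product made with ordinary dNTPs, however, so essentially every molecule is unmethylated, whatever the promoter carried in the cells. Your internal control also shows that the enzyme worked. Score the amplified site as lost, take the clone forward and sequence it to identify the edit.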